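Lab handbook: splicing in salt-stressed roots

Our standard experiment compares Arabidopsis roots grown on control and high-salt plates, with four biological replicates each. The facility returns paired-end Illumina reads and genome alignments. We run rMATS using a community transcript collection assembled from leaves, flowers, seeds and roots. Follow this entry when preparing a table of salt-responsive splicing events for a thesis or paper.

1. **Run rMATS again on the same BAM files, using isoforms supported in control or salted roots.** rMATS takes event templates from the annotation, so flower or seed isoforms can lengthen the significant list without any new reads. Reusing alignments holds mapping constant.
2. **Match events by coordinates and mark those exclusive to the full collection.** Allow path labels to swap. Keep marked calls for inspection, because the extras can be real or false.
3. **Verify the two paths individually. This step matters most.** Even a stringent P value shows only that counts changed. Each entire path must fit a transcript supported by root long reads or independent root evidence. Lacking those, require split reads at every defining junction, since inclusion totals can conceal a missing one.
4. **Pool treatments when counting support.** Otherwise, salt-specific forms would fail.
5. **Record unsupported calls divided by significant calls for each annotation, at several read minimums.** The share must be measured for each dataset.
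6. **Confirm key events by RT-PCR.** These checks have not been formally validated.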